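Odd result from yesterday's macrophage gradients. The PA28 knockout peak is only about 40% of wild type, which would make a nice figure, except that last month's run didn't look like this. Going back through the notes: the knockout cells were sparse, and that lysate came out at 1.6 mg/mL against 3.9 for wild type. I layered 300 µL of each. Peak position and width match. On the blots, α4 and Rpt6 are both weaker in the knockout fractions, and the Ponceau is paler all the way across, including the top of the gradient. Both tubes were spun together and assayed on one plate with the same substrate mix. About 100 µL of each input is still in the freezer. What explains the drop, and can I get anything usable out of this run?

The drop is explained by loading. You layered 480 µg of knockout protein and 1,170 µg of wild type, a ratio of 41%, which almost exactly matches your peak. The weaker α4 and Rpt6 signals and the paler Ponceau, even at the top of the gradient, all say the same thing. Per milligram loaded, the knockout is at about 98% of wild type.

That's plausible for a true knockout. Macrophages can lose PA28 with little change in their LLVY peak, even in low salt without SDS, possibly because 19S-capped particles supply most of the signal. This may not hold in every preparation, so check it with equal loads and judge the knockout by its blot.

You can still use the run, as follows.

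1. Subtract the background, sum the activity across each peak and divide by the protein loaded. This is equivalent to multiplying the knockout trace by 2.44. If you show it, state the unequal loads and the normalisation in the legend.

2. Plot each fraction as a percentage of its gradient's total activity. The matching position and width support there being no gross change in sedimentation, although a minor PA28-bound population could go unseen.

3. Thaw the inputs once on ice, remeasure their protein together, and dilute the wild type to 1.6 mg/mL in lysis buffer. Assay 5 to 10 µg of each in triplicate, with an epoxomicin blank and no SDS, which would mask any PA28 activation. I'd expect similar rates. Freezing can weaken PA28 activation, so use fresh lysate for the final comparison.

4. Blot 15 µg of each input for α4, Rpt6, PA28α and LMP7 with a total protein stain. That checks proteasome abundance, confirms the knockout and picks up a change in LMP7 that activity could miss.

I wouldn't rerun gradients from the leftovers, since you have only about 160 µg of knockout protein and the input assays answer the question more directly. Normalise last month's run the same way and see whether the two agree, bearing in mind that sparse cells make this one an imperfect replicate.

For the figure, grow both lines to similar density and load equal protein in equal volume, across three independent preparations. Scaling the lysis volume to the cell count will keep a thin culture from giving you a dilute lysate.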